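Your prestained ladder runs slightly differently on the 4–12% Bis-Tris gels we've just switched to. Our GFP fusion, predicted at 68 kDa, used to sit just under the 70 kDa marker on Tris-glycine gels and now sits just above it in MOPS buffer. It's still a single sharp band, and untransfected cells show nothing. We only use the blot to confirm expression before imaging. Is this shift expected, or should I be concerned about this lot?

This shift is expected, and nothing you describe suggests a bad lot. The dyes attached to prestained markers affect their mobility differently depending on gel pH and running buffer, so a band labeled 70 kDa on Tris-glycine often runs at about 65 kDa on Bis-Tris with MOPS. That would put your 68 kDa fusion just above it. A single sharp band that is absent from untransfected cells is good confirmation of expression, so go ahead with imaging.

For future blots:

- Label the markers using the Bis-Tris/MOPS values on the ladder's migration chart, since MES has its own values.
- Record the gel and buffer with each image so the shift doesn't confuse later comparisons.
- If you ever need a more accurate size, run an unstained ladder alongside and visualize it with Ponceau S.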